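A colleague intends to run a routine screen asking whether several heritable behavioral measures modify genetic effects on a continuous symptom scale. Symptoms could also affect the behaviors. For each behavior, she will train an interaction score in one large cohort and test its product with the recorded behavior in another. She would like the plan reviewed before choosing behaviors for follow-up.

Most analysts would start with this product, but it gives false positives when symptoms substantially modify a behavior's genetics, because it then contains the symptom value. She should multiply the interaction score by the behavior's additive polygenic score, keeping recorded behavior and both symptom scores as main effects. She should also rescan and test with roles reversed, correcting for every test. One-way significance might just mean uneven power. Approve the revised screen, with directional follow-up conditional on matched simulations on her genotypes showing about 5% false positives and useful power both ways.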